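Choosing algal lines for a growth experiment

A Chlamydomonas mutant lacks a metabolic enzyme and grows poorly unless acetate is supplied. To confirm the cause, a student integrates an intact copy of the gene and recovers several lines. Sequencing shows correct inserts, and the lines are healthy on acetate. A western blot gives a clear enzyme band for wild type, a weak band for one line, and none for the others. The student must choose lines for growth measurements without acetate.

Lines should be chosen by genotype, and those without a band remain eligible. A blot has a threshold for detection, while a cell has a requirement for growth, and nothing makes these two amounts equal. Many enzymes are present in considerable excess. A line making a small fraction of the normal amount can therefore look like the mutant on a membrane and like wild type in a flask. A clear wild-type band does not exclude this possibility, since it demonstrates detection only at wild-type abundance.

Begin by removing lines with faulty integration, a mutated insert, an intact native gene, or poor growth on acetate. From the remainder, choose two or three before seeing any rescue data, and commit to reporting them all.

Next, characterize the blot. Take long exposures with the mutant alongside to distinguish traces from background. Run serial dilutions of wild-type extract. If the band disappears below a tenth of the normal load, an empty lane means only that the line contains less than about a tenth of the normal amount. Expression on acetate may also differ from expression under test conditions.

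Then grow the chosen lines, wild type, and the mutant without acetate in at least three independent experiments. Start at similar densities and divide each curve by its initial value. At a time fixed in advance, use these fold changes to calculate rescue as (line − mutant)/(wild type − mutant). Zero represents no rescue and one represents full rescue. Estimate uncertainty from the spread between experiments.

Accept complementation when a line consistently exceeds the mutant and approaches wild type. If it fails, consider secondary defects as well as insufficient expression. Requirements differ among proteins, and this enzyme's minimum is unknown, so only the growth test can show whether a particular line has enough. Report abundance separately, because restored growth does not establish normal expression.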